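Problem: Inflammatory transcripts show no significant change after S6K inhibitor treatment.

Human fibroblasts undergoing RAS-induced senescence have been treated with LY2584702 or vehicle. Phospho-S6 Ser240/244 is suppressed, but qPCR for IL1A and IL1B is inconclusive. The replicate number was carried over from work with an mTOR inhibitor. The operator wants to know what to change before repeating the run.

Likely cause: The run was sized for too large an effect. This drug lowers these transcripts only slightly, even with phospho-S6 suppressed. Knockdown of S6K1 or S6K2 does the reverse, reducing cytokines with little change in the marker. Neither depletion nor mTOR inhibition supplies a suitable effect size.

Remedy:

1. Recalculate from data on the same compound and transcripts. Lacking those, adopt 20%, or δ = 0.32 cycles, as a working assumption. There may be no detectable change.

2. Divide independent pilot inductions between treatments, and find the standard deviation s of their ΔCt differences.

3. Use about 9.5(s/δ)² + 3 pairs, giving 80% power at two-sided α = 0.025 per gene. If that is unaffordable, aim to exclude a large reduction with a confidence interval.

4. Run Torin1 and double knockdown alongside, and verify that the S6K inhibitor leaves phospho-4EBP1 and growth arrest intact.

If both controls lower the transcripts, accept a weak drug response as credible without concluding that S6K is unnecessary. This advice rests on one compound in one fibroblast model, so pilot other systems separately.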